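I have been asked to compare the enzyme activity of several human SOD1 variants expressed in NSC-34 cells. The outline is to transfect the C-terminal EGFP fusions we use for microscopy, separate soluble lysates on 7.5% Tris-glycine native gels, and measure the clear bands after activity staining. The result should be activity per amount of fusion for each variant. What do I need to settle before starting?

First I need to move the variants into a tdTomato vector. NSC-34 cells make active mouse SOD1, and on these gels the EGFP fusion lands too near it for me to measure the two separately. Any host clearing inside my box would count toward the variant. I would get no warning from the green scan, where the mouse enzyme is invisible.

With tdTomato, the fusion's activity bands can be told apart from the host's and quantified. That comes from practical use, without a direct test of one tag's accuracy against the other, and I won't assume the tag leaves activity or dimerization untouched.

I'll cast a 4.5% stack over a 7.5% resolving gel, both at pH 8.8, and reserve a lane for untransfected lysate. The run is 30 minutes at 60 V and then 2.5 hours at 125 V, at 4°C. After scanning fluorescence, I'll stain the same gel and divide each fusion's clearing by its fluorescence, leaving out the mouse band. The EGFP plasmids will stay in use for microscopy and denaturing anti-GFP blots.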